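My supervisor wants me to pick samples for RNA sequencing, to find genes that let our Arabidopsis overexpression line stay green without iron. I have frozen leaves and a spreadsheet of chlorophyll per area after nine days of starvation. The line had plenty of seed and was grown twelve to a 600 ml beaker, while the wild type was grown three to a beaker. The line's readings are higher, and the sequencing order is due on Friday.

The greener genotype had 50 ml per plant, against 200 ml for the wild type. At equal concentrations, that leaves it a quarter of the manganese and zinc per plant. Those metals come in through the iron-scavenging machinery and seem to aggravate chlorosis, so crowding alone could produce our phenotype. If I sequence this material, I could end up with a list of genes responding to density. No covariate will rescue it, because density and genotype coincide completely.

I'll ask to hold the order and regrow both genotypes singly in 400 ml, in replicate beakers with and without iron. Everything else, particularly manganese, zinc and sulphate, will follow the full Hoagland recipe, with identical solution changes. Then I'll remeasure chlorophyll in leaves that developed during treatment and freeze matching tissue.

I can't declare the old difference false, since the density effect has little evidence behind it across genotypes. Measuring manganese, zinc and iron in old and new leaves will help me interpret it. If the line still stays greener, the new tissue goes for sequencing.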